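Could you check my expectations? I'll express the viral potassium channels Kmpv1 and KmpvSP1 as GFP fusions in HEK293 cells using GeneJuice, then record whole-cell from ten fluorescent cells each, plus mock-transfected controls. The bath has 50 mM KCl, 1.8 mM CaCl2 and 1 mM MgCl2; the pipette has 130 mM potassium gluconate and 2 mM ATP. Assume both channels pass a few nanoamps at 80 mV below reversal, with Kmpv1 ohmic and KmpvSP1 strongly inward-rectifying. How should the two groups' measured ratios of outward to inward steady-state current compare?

Whole-cell recording of expressed channels relies on their reaching the plasma membrane and carrying much more current than the host does. Small viral channels can be retained internally, but your nanoamp currents settle that point. The remaining question is the outward background. HEK293 cells have native potassium currents, often roughly a few hundred picoamps at positive voltages. These could raise KmpvSP1's ratio by around 0.1, but would need to reach nanoamps to hide its rectification. Your mock cells will show their size.

The method also assumes that the membrane follows the command voltage. With 3 nA through 5 MΩ you lose 15 mV, which trims the larger current and makes a rectifier look somewhat more linear. That won't erase a strong asymmetry, and ordinary series resistance compensation reduces it.

Your groups should therefore separate clearly, with Kmpv1 near 1 and KmpvSP1 well below it, roughly 0.1 to 0.3 before background subtraction. Compare currents at equal distances from the measured reversal potential. Your potassium gradient predicts about −24 mV, so use approximately +56 and −104 mV, after correcting for the gluconate junction potential of roughly 10 to 15 mV.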